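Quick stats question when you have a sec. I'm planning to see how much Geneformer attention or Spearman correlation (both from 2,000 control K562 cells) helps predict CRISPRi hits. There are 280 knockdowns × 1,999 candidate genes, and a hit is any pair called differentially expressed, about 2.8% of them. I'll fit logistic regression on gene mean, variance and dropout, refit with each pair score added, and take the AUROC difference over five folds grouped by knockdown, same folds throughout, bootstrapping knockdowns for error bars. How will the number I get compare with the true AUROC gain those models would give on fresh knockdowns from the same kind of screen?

The detail that stands out is your hit definition. Differential expression after CRISPRi includes downstream and stress responses as well as direct targets, so I did wonder whether real regulatory signal could be diluted, leaving both scores looking unhelpful. That would matter if you wanted to conclude that attention knows nothing about direct regulation. But your target is the gain in predicting these same kinds of hits on fresh knockdowns, which will have the same mixture of direct and indirect effects. Any dilution lowers the true gain and your estimate together.

Your number should therefore be close to the true gain, with sampling error in either direction and little systematic bias. Grouping by knockdown mimics the prediction task, and the pair scores come from control cells without using the hit labels. Having the same candidate genes in training and test folds is appropriate, since they will also be the candidates for new knockdowns.

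Each fold trains on 224 knockdowns instead of 280, which in principle makes the estimate slightly pessimistic. With about 560,000 pairs, roughly 15,700 hits and only four or five coefficients, that effect should be negligible, as should overfitting. Using identical folds also helps, because much of the variation from easy and hard knockdowns cancels in the difference.

Precision depends mainly on the 280 knockdowns and how unevenly the hits fall among them, so you're bootstrapping the right unit. Use the same resampled knockdowns for both models and take the difference within each resample. The resulting interval should be a reasonable guide to how far you are from the true value. If the gain comes out near zero with a tight interval, that score really does add little to these models for this kind of screen.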